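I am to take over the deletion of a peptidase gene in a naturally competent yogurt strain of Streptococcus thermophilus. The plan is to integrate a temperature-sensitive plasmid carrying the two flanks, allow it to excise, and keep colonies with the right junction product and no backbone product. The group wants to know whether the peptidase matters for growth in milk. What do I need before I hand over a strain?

Above all, I need to test for the peptidase gene anywhere in the genome, and I will first try PCR with both primers wholly inside the deleted stretch. The planned reactions see only the native locus and the backbone. An expressed copy somewhere else would escape both and could make the enzyme look unnecessary in milk.

Integration and excision can leave such a copy in Bacillus subtilis, although that rests on a passing observation with no known cause. For my strain it is only a risk, but checking costs one primer pair and a few reactions.

I will keep the primers away from sequence shared with related peptidases and use colony-purified candidates. Parental DNA must give the band, water must not, and each candidate must amplify at an unrelated locus.

I will restreak any positive and retest fresh DNA, discarding it if the band persists. If they all stay positive, I will sequence the product and then the genome. I will hand over only a clone with the right junction, no vector and a properly controlled negative internal PCR.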